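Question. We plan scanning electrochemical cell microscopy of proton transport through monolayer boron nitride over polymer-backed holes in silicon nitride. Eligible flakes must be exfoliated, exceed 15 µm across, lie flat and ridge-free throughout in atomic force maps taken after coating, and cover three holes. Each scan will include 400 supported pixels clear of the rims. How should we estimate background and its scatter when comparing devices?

Model answer. These blanks come from a permeable sheet near openings in its support. Such areas can carry real signal if a gap beneath the sheet leads to an opening. In boron nitride, a wrinkle reaching a hole can do this, probably through trapped water, and would inflate the background. That route needs a cavity, however, and eligible flakes have no wrinkles even after coating, the step that could have added them.

The ordinary analysis therefore applies. Pool each scan's 400 supported pixels, calculate their mean and standard deviation, and subtract that mean from the same scan's currents over holes before comparing devices.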